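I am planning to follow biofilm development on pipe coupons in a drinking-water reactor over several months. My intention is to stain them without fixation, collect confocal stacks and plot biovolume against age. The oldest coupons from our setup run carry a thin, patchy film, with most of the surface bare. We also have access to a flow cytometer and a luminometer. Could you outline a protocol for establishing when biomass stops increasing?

Pair every image with an independent measurement from the same coupon. Even at about 10% coverage and heights below 80 µm, clusters can stain as empty shells, leaving biovolume level while the population grows severalfold. More replicates would only repeat the error.

1. Begin with your oldest coupons. Raise dye concentration or staining time until cluster interiors get no brighter, and check background on sterile coupons. This remedy is unproven, so judge it against your counts.
2. Divide every sampled coupon, reserving one piece for imaging.
3. Sonicate the other for about three minutes in filtered, dechlorinated water. Scrape it, rinse it and pool the liquids, recording the volume.
4. Run flow cytometry with SYBR Green I for total cells, adding propidium iodide for intact cells. Subtract ATP in a 0.1 µm filtrate from total ATP to obtain intracellular ATP. Convert each using concentration × pooled volume ÷ sampled area.
5. On every date, examine XZ and YZ sections through the largest clusters. Do not rely on projections, where a bright cap covers a dark core.
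6. Compute biovolume per area as foreground voxels × voxel volume ÷ imaged area. Where clusters are hollow, label this a lower bound, fill their outlines slice by slice and recalculate. Report both figures, because filling may count real voids.

Then plot the measurements together. If biovolume flattens while counts and ATP climb and clusters look hollow, use counts and ATP for the growth curve and keep the images for structure. Coverage and maximum height are poor replacements. Claim a plateau only when the independent measurements also level off.

Avoid turning any discrepancy into a correction factor, since cells and matrix can change separately. Dark cores may also reflect light attenuation, and counts can be distorted by leftover clumps, sonication damage or extracellular DNA.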